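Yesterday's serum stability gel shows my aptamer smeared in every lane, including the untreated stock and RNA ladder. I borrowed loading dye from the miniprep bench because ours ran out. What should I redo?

Redo just the gel for now, using leftover samples and fresh RNA loading dye. The ladder never saw serum, so the smearing points to a shared problem and tells you nothing yet about stability.

There are three likely causes, in this order:

- The borrowed dye is my best bet. Miniprep benches are often contaminated with RNase A from the resuspension buffer, and ordinary DNA dye doesn't denature RNA anyway. Use unopened 2× RNA dye, or make 95% formamide with 18 mM EDTA and 0.025% each of SDS and bromophenol blue.
- The gel may have run badly because of urea in the wells, old buffer or overheating. Cast a fresh 12 to 15% gel with 7 to 8 M urea, prerun it for 20 to 30 minutes in fresh 1× TBE, and flush the wells immediately before loading.
- Shared water or tubes may carry RNase. Open fresh supplies, use filter tips, and clean the tank and comb.

To tell these apart, run ladder and untreated stock in fresh dye, then both in the borrowed dye a few lanes away. Mix samples 1:1 with the fresh dye, heat at 70°C for five minutes and chill. About 20 to 50 ng of aptamer per lane is plenty with SYBR Gold.

If only the borrowed dye lanes smear, rerun your saved time points. If everything smears, try an unopened ladder on a precast gel. If only the aptamer smears in fresh dye, check another stock aliquot.

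You only need to repeat the serum incubation if the stock is degraded or you added the borrowed dye to your entire samples, since heating won't reliably kill RNase A. If you do repeat it, freeze half of each quenched time point at −80°C as a backup. Treat with proteinase K before loading too, because serum proteins can cause smearing of their own.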